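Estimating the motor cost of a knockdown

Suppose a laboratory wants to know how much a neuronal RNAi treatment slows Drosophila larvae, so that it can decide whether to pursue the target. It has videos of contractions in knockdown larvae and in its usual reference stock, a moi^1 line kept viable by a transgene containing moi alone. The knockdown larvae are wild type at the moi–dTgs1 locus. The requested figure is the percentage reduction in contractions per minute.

Contraction counts arise from an animal's whole genotype, including whatever a rescue leaves uncorrected. Moi and dTgs1 are translated from one message, and moi^1 lowers dTgs1 by about half. Supplying moi alone restores survival but leaves that shortage, and the larvae contract less often.

This error passes into the estimate:

Percentage reduction = 100 × (1 − knockdown rate / reference rate).

A slow reference shrinks the apparent effect. If the knockdown and the shortage slow larvae equally, a real impairment appears as zero, and extra videos cannot correct it.

Repair the baseline before judging the target. Rescue with the genomic fragment carrying both genes intact, for which a tubulin promoter is suitable. On replicated larval blots, divide dTgs1 by its loading control and then by the wild-type ratio, looking for recovery to about 1. Compare contractions with background-matched wild type as well, since improvement need not be complete. Finally, put the knockdown and its control into that same validated background, record both again and recalculate. Other alleles may spare their partners and need their own measurements.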